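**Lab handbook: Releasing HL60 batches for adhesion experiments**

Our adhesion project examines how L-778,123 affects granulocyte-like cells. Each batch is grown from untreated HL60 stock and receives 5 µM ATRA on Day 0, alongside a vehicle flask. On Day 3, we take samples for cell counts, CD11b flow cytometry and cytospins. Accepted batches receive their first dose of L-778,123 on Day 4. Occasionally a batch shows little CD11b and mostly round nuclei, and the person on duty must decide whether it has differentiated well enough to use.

Batches are normally judged by surface CD11b and nuclear shape, a pairing that can mislead when cells differentiate in the presence of L-778,123. The compound suppresses both features while granulocytic transcripts still rise, so such cultures need an mRNA panel and a 24-hour exposure followed by washout. Our release samples are taken a day before the cells first meet the compound. It cannot have affected them, and the ordinary readouts apply.

1. Count both flasks and check viability. Dying cells bind antibody nonspecifically, and their fragmented nuclei can be mistaken for lobes.
2. Stain equal numbers of ATRA and vehicle cells for CD11b, using Fc block and a viability dye. The vehicle flask supplies the undifferentiated baseline.
3. Include antibody capture beads or known positive cells. This helps distinguish a staining failure from a poor batch.
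4. Gate on live single cells, and record the positive fraction and median fluorescence. Keep instrument settings consistent so that you can compare the values with earlier accepted batches.
5. Examine the cytospins for indented and lobed nuclei. In these samples, morphology is a useful second view of maturation.
6. Accept healthy batches whose CD11b shift and nuclear changes fall within the lab's usual Day 3 range. Routine release needs no RNA measurement or washout arm.
7. Treat a batch with weak CD11b and round nuclei as poorly differentiated. Check the ATRA stock, which is sensitive to light, along with seeding density and passage number, and then start again.
8. Record the sampling and dosing times, because this interpretation depends on their order. Revisit the procedure if the compound is ever moved into the induction period.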